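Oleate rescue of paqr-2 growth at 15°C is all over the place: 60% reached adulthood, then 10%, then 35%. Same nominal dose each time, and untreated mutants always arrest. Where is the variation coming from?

My best bet is that the worms are getting different amounts of intact oleate despite the same nominal dose. Oleate alone only partly rescues paqr-2 in the cold, so small changes can swing the result. Your untreated mutants wouldn't reveal this, because they already arrest completely.

I'd consider these causes, in order:

- Delivery may be uneven, or the oleate may be oxidising. Make sodium oleate fresh, warm it until clear, and stir it into agar cooled to about 55°C, mixing as you pour. Keep plates dark at 4°C and use them within a week, with the same lawn volume and age.
- Temperature may differ between runs, and a degree can matter for this mutant. Use one shelf with a logger beside the plates, and equilibrate them before adding worms.
- The starting larvae may differ. Use well-fed mothers grown at 20°C, and fix the interval between bleaching and plating L1s.
- You may be scoring while slow animals are still maturing. Count on several successive days, as a fraction of the number plated.

Also check whether detergent varied. NP-40 and Triton X-100 partly rescue paqr-2 themselves, so keep any carrier identical throughout, including in the controls. Glucose makes these mutants much worse, so keep it out of the bacterial medium.

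The quickest test is to split one batch of L1s across three independently prepared lots of oleate plates, with three plates each, plus vehicle and any leftovers from earlier runs. Use about 50 larvae per plate and incubate everything together. Differences between lots point to preparation or storage, while scatter within a lot suggests mixing or lawns. If they all agree, look to the worms or the incubator.

If rescue stays erratic, try 0.5, 1 and 2 mM and work where the response levels off. Measuring body length at a fixed time should also give you a steadier readout than adulthood.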